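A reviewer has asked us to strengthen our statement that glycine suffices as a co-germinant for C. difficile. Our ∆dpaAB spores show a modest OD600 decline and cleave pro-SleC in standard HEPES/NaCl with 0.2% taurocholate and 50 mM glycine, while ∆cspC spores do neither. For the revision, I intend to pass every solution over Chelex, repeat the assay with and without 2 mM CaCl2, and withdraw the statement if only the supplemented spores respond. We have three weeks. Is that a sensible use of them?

I wouldn't let the Chelex result decide this. Spores seem to need a few micromolar calcium just to carry out germination, far less than they use as a co-germinant. Resin might remove that background, and 2 mM CaCl2 would restore both functions at once, so you could withdraw a correct statement. Chelex's effect is untested, and the trace might come from the spores themselves.

Keep your untreated condition as the main evidence, rename it "no added calcium," and show it beside 2 mM CaCl2.

Spend the three weeks on a separate 0–50 µM EGTA series, sampled densely from 2 to 10 µM. Take the first dose that nearly abolishes germination and run four arms: unsupplemented, EGTA only, equimolar CaCl2 only, and both. Look for inhibition, at least partial recovery, and no boost from calcium alone. A boost would leave the two functions unseparated.

If that pattern holds, tell the reviewer that the calcium signal is dispensable while trace calcium appears necessary, possibly as a cofactor. Acknowledge that its target is unknown and that EGTA is not calcium-specific.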